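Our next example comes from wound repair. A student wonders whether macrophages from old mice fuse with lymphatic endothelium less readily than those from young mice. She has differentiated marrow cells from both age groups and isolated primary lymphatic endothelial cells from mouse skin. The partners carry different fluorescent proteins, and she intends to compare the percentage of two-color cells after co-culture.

To detect a decline, she first needs appreciable fusion, and serum-rich medium could leave both ages near background. She should let the mixtures settle overnight in serum, wash them three times, and give them five days in serum-free, low-glucose DMEM containing 1% BSA, without endothelial growth factors. That switch can lift the signal severalfold. Support comes from just one rat endothelial line, however, so she should first try her skin cells with and without serum, checking that they survive and that the two-color cells are truly multinucleated hybrids.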